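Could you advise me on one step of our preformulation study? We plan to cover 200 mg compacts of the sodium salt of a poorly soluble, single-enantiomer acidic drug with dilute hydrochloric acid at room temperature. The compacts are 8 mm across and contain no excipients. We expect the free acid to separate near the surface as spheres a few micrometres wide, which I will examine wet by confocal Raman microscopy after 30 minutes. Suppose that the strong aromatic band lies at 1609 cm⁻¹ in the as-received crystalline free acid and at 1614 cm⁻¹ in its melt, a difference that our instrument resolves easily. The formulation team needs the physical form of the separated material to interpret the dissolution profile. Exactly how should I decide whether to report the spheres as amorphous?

A band at 1614 cm⁻¹ would make amorphous free acid plausible, since rapid acidification can separate droplets before crystals nucleate. The question is what else could give that result.

Shape settles little, because crystals can grow as spherulites. Excipients are absent, and a single enantiomer cannot form a racemic crystal. Salt beneath the spheres could contribute signal, but focusing above the compact and checking for carboxylate bands addresses that. Some of the 1614 − 1609 = 5 cm⁻¹ difference could be thermal, so a cooled, wet melt is the fairer reference.

The alternative that survives is another crystal form. Your crystalline reference represents only one packing, and precipitation from water might give a polymorph or hydrate whose aromatic band also lies near 1614 cm⁻¹. That band reports the ring's local environment, so resolving it well cannot establish the absence of long-range order. Crossed polarisers could reveal crystals, but tiny crystallites may look dark. Low-frequency lattice modes test order more directly.

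I would therefore record both the fingerprint and the region from about 10 to 200 cm⁻¹ in roughly ten wet spheres per compact at 30 minutes, using an instrument that shows the crystalline acid's lattice peaks in similarly sized wet particles. Report "amorphous free acid, liquid or glassy" only if sharp lattice peaks are absent and the fingerprint positions and widths match the cooled melt. Sharp lattice peaks not attributable to the salt indicate a crystalline precipitate, even at 1614 cm⁻¹. If that region is inaccessible, report "melt-like spectrum, form unconfirmed".

I expect amorphous material, with moderate confidence. As one precaution, use low laser power and compare successive spectra, since heating could change the form while you measure it.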